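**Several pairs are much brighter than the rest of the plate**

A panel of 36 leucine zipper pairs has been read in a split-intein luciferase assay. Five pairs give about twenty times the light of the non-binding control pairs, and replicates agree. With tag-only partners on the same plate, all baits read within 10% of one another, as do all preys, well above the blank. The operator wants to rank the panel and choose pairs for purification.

The standard treatment is to divide each pair's signal S by the product of its bait and prey tag-only signals, B × P, and its weakness is that it can overcorrect when expression varies widely. Background may rise less than proportionally with the product, making poorly expressed pairs look too good. In that situation, pairs should be scored against a log-log line fitted to dozens of presumed negatives.

Here, however, the baits agree within 10% and so do the preys. The largest product can be only about 1.2 times the smallest. Even if background did not follow the product at all, division could distort a comparison by only about 20%, which cannot account for a twentyfold difference. There is also too little spread to estimate a useful slope. Go ahead with ordinary division.

**Procedure**

1. Confirm that the brightest wells lie within the reader's linear range and are not spilling light into their neighbors.
2. Subtract the reagent blank from all readings and average the replicates.
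3. Calculate **R = S/(B × P)** for every pair, including the non-binding controls.
4. Divide each R by the median R of those controls to express it as fold over background.
5. Sort by that value, treating pairs as tied when their difference is small or comparable to replicate scatter.
6. Repeat the leading pairs in an independent transfection, and take those that reproduce forward to purification.

**Interpretation**

The order should closely resemble the order of raw signals, because all the denominators are similar. The five bright pairs are good candidates for real interactions, and their affinities can be measured once the proteins are purified. A dim pair may still bind in a geometry that keeps the tags apart, so try another tag orientation if that pair is of particular interest.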